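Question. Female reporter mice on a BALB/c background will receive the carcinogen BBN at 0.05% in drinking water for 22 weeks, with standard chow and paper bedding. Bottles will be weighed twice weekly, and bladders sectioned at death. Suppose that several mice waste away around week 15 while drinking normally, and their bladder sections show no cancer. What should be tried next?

Model answer. Refusal of the treated water is the obvious suspect, but intake is normal.

More telling is that the search covers just one organ, chosen on the compound's reputation. Such reputations are earned in particular hosts, and another strain or sex may develop disease elsewhere. Because discarded tissue yields no findings, that disease gets recorded as general poisoning. Here, clear bladders could prompt a dose reduction when the mice already have cancer.

In ordinary BALB/c females on this dose and diet, the likeliest cause of wasting and early death is invasive urothelial carcinoma of the renal pelvis or ureter. For unknown reasons, nearly nine in ten evaluable mice have upper tract cancer by 17–20 weeks, against a fifth or fewer with bladder cancer. In the reporter line this is a suspicion for histology to settle.

Keep the dose and chow unchanged, since diet can alter the tumor site. Take both kidneys, both whole ureters and the bladder from every mouse, including any found dead. Section the pelves and ureters even if they look healthy, alongside untreated controls. Invasive tumors in the declining mice would support the explanation. If there are none, investigate other causes.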